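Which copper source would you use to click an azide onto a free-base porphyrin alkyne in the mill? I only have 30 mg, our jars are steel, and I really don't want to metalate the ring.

I'd use a preformed copper(I) N-heterocyclic carbene complex, such as CuBr(SIMes) or CuCl(IMes), at about 5 mol%. Porphyrins mainly take up copper(II), and the carbene holds copper tightly as copper(I). The low loading also caps metalation at about 5%. Avoid copper(II) salts, even with ascorbate, and excess copper metal, whose oxidised surface can supply the ring.

Try 2 to 3 mg first, with 1.5 equivalents of azide and about 50 mg of sodium chloride as a bulking agent in your smallest jar. Dose the catalyst from a fresh stock solution, let it evaporate, then add about 10 microlitres of ethanol. Mill at 20 to 25 Hz, checking by TLC every 15 minutes. Steel is fine, provided it carries no copper from earlier runs.

Check the trial by UV-visible spectroscopy and mass spectrometry. The free base has four Q bands, while copper insertion gives a growing band near 540 nm for a tetraarylporphyrin and a mass about 61 units higher. Wash promptly with aqueous EDTA during workup, although this won't remove copper already in the ring.

Bromotris(triphenylphosphine)copper(I) is a reasonable second choice. If either causes metalation, insert zinc with zinc acetate, do the click, then remove the zinc with TFA or dilute HCl. That is the safest route if your azide tolerates acid.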